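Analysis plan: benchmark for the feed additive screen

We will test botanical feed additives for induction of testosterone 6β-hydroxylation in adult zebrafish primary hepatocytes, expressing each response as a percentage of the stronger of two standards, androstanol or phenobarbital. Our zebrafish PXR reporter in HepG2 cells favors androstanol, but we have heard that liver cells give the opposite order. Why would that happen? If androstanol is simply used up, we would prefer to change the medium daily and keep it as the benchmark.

The cause is unknown. Hepatocytes might clear steroids faster than HepG2 cells, the reporter might misrepresent native PXR, or phenobarbital might use an additional pathway. Medium changes would help only in the first case.

We will therefore choose by hepatocyte maxima, which works under all three. The reporter will guide concentrations only, with 48-hour curves extending to about 200 μM androstanol and 3 mM phenobarbital. We expect phenobarbital's maximum to be roughly twofold higher. Every additive will be scaled to the standard that gives more activity in the hepatocytes.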